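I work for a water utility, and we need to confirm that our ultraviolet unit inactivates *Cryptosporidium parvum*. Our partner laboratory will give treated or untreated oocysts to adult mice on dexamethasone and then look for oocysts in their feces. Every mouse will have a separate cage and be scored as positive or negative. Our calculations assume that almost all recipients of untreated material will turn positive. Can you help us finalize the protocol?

Your untreated controls are the weak point. Caged alone, perhaps only a little over half will shed detectably, which makes negatives after irradiation less convincing.

House the mice in fours, randomize whole cages to treated or untreated material, and move each marked animal to a clean beaker for just ten minutes when sampling. Cagemates may infect one another, so score and replicate by cage.

If you need independent per-mouse infection rates, pilot solitary controls first, planning for 55–60% positive and checking power at 40%. Those figures are provisional and may not transfer to your inoculum.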